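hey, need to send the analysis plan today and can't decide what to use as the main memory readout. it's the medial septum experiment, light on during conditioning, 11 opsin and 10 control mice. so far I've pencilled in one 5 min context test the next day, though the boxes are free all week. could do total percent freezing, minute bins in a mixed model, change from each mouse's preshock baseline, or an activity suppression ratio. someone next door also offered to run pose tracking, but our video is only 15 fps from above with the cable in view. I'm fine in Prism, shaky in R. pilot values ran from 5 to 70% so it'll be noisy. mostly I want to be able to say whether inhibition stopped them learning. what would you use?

Use total percent freezing over the 5 min light-off test, one value per mouse. Compare groups with Welch's t test in Prism, and show every mouse plus the difference and its 95% CI. Preshock freezing is usually too near zero to be worth subtracting, suppression ratios mainly help if baseline activity differs, and pose tracking adds little here.

I'd also put these in the plan:

- Retest with light, since recall can come to require the inhibition. On days 3 and 4, run 2 min off, 3 on, 2 off in the training and a novel context, counterbalanced. Compare on minus first off between groups. A reversible rise in either suggests they learned, provided light alone doesn't cause freezing (check before conditioning). This varies by circuit and may not hold in septum.
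- Score blind, defining freezing as at least 1 s of immobility, and fix histology exclusions now. Cable swing fools automated scoring, so check by hand.
- Report minute bins as a secondary time course, and light-off novel context freezing for specificity.
- Compare preshock activity, shock response and postshock freezing, because septal inhibition can alter movement and arousal.
- If your protocol allows, retrain without light on day 5 and test on day 6. Normal learning then shows that the opsin mice can freeze and have no lasting impairment.

With 11 and 10 mice, you have 80% power only for about 1.3 SD, so a null result won't show that learning was intact. A deficit with light both off and on is consistent with impaired formation, while "stopped learning" would also need freezing near the level of unshocked mice.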